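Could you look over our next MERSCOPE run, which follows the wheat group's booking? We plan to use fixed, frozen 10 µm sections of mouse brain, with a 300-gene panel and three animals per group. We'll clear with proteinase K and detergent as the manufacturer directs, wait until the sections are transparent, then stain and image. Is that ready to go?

Your plan admits slides on a single visual criterion, so I asked myself whether a good one could be unable to meet it. That happens when a standard set on one sort of sample is imposed on another. Your wheat colleagues face exactly this. Their sections stay visible, probably because cell walls survive, and waiting could cost them every usable slide. They need timed digestion and fluorescence checks instead.

Mouse brain, though, has no cell walls and is just the kind of tissue for which the instruction was written. Protease and detergent do clear it, so transparency is a reachable and sensible endpoint. Follow the manufacturer's guidance and go ahead.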